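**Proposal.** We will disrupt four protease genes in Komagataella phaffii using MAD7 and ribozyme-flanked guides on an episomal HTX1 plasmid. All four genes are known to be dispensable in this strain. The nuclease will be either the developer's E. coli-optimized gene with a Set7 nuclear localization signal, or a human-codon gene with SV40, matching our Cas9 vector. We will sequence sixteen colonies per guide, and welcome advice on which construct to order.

**Review.** Lethal knockouts would be the obvious concern, but these genes are dispensable.

The choice turns on how much credit a design deserves for having worked with a different protein. Familiar components feel safer, yet their record was earned in particular company. Where a tag, an enzyme and its coding sequence affect one another's performance, only evidence for the assembled combination is a dependable guide.

The second construct has only its resemblance to the Cas9 vector in its favour. In K. phaffii, human-codon MAD7 with SV40 usually produces almost no mutants. The authors would pay to sequence mostly wild-type colonies, and might decide that their protease loci resist editing.

I recommend the first construct, odd as bacterial codons look in a yeast. With the host's Set7 signal, that gene can disrupt GUT1 in about 70% of colonies. This could not be deduced from codon tables, and its cause is unknown. Set7 also rescues human-codon MAD7, but to anywhere from about 20% to 90% depending on the version, so the proposal should specify sequence and signal together.

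Order the developer's gene unchanged, with its stop codon moved to follow the in-frame Set7 signal. Pilot it against GUT1, scoring 40–70 colonies on glycerol and sequencing several. Because the evidence rests largely on that locus, allow several guides for each protease.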